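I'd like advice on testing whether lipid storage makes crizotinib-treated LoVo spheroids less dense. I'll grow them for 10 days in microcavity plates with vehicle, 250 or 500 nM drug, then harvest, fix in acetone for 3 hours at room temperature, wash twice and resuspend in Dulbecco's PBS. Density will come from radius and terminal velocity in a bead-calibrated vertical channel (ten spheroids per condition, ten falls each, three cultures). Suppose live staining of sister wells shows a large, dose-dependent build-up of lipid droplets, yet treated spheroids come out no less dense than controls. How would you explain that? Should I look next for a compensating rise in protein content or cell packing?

The staining describes living spheroids, whereas the density describes what remains after three hours in acetone. Acetone fixation is intended for specimens in which the material of interest is protein, which it precipitates in place. Lipid droplets consist mainly of triglycerides and cholesteryl esters, which acetone dissolves. Solvent penetrates a spheroid a few hundred micrometres across within minutes, so three hours at room temperature should extract most of the stored lipid. The washes then fill the vacated space with PBS.

That loss is about as large as the effect being sought. As a rough example, replacing 5% of a spheroid at 1.05 g/mL with lipid at 0.92 g/mL lowers its density by about 0.0065 g/mL. Exchanging that lipid for PBS at about 1.005 g/mL removes all of its buoyancy and about two thirds of the density deficit. Collapse of the emptied spaces during dehydration could erase the remainder. Bead calibration and repeated falls cannot reveal this, because the channel is correctly measuring an altered spheroid.

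Fixation can also change size and water content, even with paraformaldehyde, the obvious substitute. Its effects should be milder and more similar between conditions, however, and aqueous paraformaldehyde largely retains neutral lipid droplets. Acetone selectively removes the very component that differs between the groups.

The likeliest explanation is therefore that acetone extracted the lipid before measurement, so the result gives no reason yet to pursue compensating protein or packing. The measurement should be repeated on live spheroids in isotonic buffer at a controlled temperature, or after 4% methanol-free paraformaldehyde without solvent or detergent, checked against a live subset. Staining with BODIPY 493/503 or Nile red before and after acetone should confirm the loss. Protein content and packing become worth investigating only if treated spheroids that demonstrably retain their droplets are still no less dense.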